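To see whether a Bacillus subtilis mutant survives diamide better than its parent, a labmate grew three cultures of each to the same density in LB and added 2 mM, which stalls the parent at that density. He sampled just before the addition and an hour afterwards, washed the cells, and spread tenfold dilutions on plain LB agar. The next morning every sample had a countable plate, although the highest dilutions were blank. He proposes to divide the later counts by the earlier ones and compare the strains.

Blank plates deserve suspicion when the agar itself contains diamide at a level borrowed from broth. A dense suspension can probably use the chemical up, whereas widely spaced cells face a steady supply, and they may form no colonies even at a fifth of the liquid dose. His cells were washed and spread on plain LB. Their exposure ended before plating, so the plates simply count survivors, and blanks at the end of the series are what dilution ordinarily produces. His calculation is appropriate.

He can finish the analysis in the standard way.

1. For each sample, select a dilution with roughly 30 to 300 colonies. More crowded plates tend to undercount, and sparser ones give noisy estimates.
2. Calculate colony-forming units per mL as colonies ÷ (mL spread × dilution), writing the dilution as a fraction. Correct for any volume change during washing.
3. Divide each culture's one-hour value by its own starting value. Both samples went through the wash, so handling losses should largely cancel.
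4. Take the base-ten logarithm of each ratio. Treat the cultures as the replicates, since several plates from one culture only improve that culture's estimate.
5. Compare the strains' log ratios with Welch's t-test, and report the mean difference with its confidence interval. Raising ten to that difference gives the fold difference in recovery.
6. Show the individual values too, because three cultures per strain will leave small effects uncertain.

Ratios near one would be unsurprising, as diamide can pause growth without killing many cells. In that event he could conclude that neither strain lost much viability under this treatment. Whatever the outcome, he should state the dose, starting density and exposure time, and confine the conclusion to diamide.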